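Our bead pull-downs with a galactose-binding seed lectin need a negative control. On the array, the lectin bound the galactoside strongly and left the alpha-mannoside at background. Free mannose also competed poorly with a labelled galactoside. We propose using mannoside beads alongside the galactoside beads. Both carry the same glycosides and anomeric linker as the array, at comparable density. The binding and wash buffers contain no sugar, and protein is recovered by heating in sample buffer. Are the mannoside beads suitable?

The mannose on these beads is tethered just as it was on the array, and the lectin never meets free mannose during the pull-down. The array therefore tested the relevant form of the sugar, and the beads are a suitable control.

Negative array and competition results can mislead when they are used to declare a free sugar inert. A separate pocket that buries the anomeric hydroxyl goes undetected in both, and finding it takes a direct measurement in solution. Here the linker would keep mannose out of any such pocket, so calorimetry would not alter the choice. Follow the ordinary procedure.

1. Equilibrate equal volumes of galactoside and mannoside beads in binding buffer. Equal volumes offer similar surface areas for nonspecific sticking.
2. Clear the lectin solution by centrifugation and save an input sample. Aggregates would otherwise pellet with either set of beads and resemble bound protein.
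3. Divide the solution equally between the beads and mix for the same time at the same temperature. This leaves the attached sugar as the only intended difference.
4. Collect the unbound fractions, then wash both sets identically. Unequal washing can create an apparent preference.
5. Heat the beads in equal volumes of sample buffer and run input, unbound and recovered fractions on one gel. Seeing them together shows where the protein went.
6. Compare recovery from the two sets, treating the mannoside lane as background. It accounts for adsorption to the matrix, linker and tube.
7. Repeat with independent incubations, because bead losses vary between tubes.
8. Report whether the lectin bound the immobilised galactoside in preference to the immobilised mannoside. That wording describes what the experiment tests.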